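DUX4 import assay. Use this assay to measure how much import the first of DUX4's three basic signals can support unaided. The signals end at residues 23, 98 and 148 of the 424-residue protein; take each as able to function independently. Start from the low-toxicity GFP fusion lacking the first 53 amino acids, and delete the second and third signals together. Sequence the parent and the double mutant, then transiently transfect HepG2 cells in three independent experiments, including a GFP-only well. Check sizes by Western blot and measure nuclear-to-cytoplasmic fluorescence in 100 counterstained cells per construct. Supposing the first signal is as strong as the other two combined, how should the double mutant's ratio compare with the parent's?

I want to check what each construct contains before comparing them. The first signal ends at residue 23, and the parent lacks residues 1 to 53, so that signal is already gone. The parent carries only the second and third signals, and deleting those leaves none of the three. The comparison assumes that the first signal is present in both constructs, when it is present in neither. Sequencing against the intended designs and checking sizes would both pass, because the constructs would be exactly as ordered.

If the first signal were there and contributions were roughly additive, I would expect the double mutant to keep about half the import activity. Here its strength has no bearing on the result.

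Could a leftover nuclear signal mislead me? The fusion is roughly 65 to 70 kDa, so slow passive entry over a day is plausible, and other parts of DUX4 could provide some import or retention. The GFP-only well would not correct for this, since 27 kDa GFP equilibrates much more freely. Even modest enrichment above GFP could then be wrongly credited to the first signal.

I expect the parent to be clearly nuclear through its second and third signals, and the double mutant's ratio to fall well below it, to the level of a protein lacking all three. That probably means a roughly even or cytoplasmic distribution, perhaps with slight nuclear enrichment by other routes. It says nothing about how much import the first signal supports.

To measure that, I would delete the second and third signals in a construct with an intact N-terminus, and compare it with both the intact protein and a triple deletion in the same backbone. The excess over the triple deletion is the first signal's contribution. I would manage toxicity with short or inducible expression, or with a transactivation-disabling change shared by all the constructs.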